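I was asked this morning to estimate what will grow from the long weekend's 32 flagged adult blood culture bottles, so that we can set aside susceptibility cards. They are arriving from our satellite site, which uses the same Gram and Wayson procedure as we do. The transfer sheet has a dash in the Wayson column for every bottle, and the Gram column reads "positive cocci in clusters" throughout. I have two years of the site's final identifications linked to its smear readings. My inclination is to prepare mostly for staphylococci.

The Gram column already records organisms in every bottle. Wayson is our follow-up for an empty Gram smear, so the dashes just mean that nobody needed it.

I would distrust my inclination if both stains had been read and had shown nothing. Staphylococci seldom get past two smears, whereas yeasts do so often enough that they can become the largest group among the misses. In that case I would have to weight each group's prevalence by its chance of escaping both stains. These organisms were seen at the first look, so that filtering has not happened, and I can take the morphology at face value.

I'll pull the site's earlier bottles read as Gram-positive cocci in clusters, calculate the fraction ending in each identification, and multiply by 32. I expect mainly coagulase-negative staphylococci and Staphylococcus aureus. I'll reserve the staphylococcal cards accordingly, with a few spares, and we will inspect the plates for mixed growth as we always do. Nothing here calls for extra yeast supplies.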